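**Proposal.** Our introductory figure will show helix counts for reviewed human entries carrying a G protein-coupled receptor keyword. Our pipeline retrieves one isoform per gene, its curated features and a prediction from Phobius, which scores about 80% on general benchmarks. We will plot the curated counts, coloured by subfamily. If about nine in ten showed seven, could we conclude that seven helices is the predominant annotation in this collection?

**Review.** I paused at a general accuracy figure appearing beside a single family. Standards can mislead outside their source group, as adult brain-wave landmarks do when used to place electrodes in rat pups. Helix predictors may fall well below their benchmark scores among these receptors, probably because relatives share the same stumbling block. Outcomes vary by laboratory, so a figure built on raw predictions would need local testing.

That problem requires the conclusion to depend on the predictor's score, however, and your bars come from curated counts. Those serve a descriptive figure as well as an elaborate consensus does. Many annotations originate as predictions, but you claim only to describe how the collection is annotated. The conclusion would follow, so make the figure as proposed.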